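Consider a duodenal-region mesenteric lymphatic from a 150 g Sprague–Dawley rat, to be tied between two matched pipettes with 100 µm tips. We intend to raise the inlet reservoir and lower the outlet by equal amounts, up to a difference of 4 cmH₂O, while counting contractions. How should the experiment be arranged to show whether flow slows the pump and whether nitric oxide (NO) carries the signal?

Begin with what the reservoirs control. They set a pressure difference ΔP, whereas the endothelium senses shear.

1. The pipettes and vessel lie in series, so flow is Q = ΔP/(2Rp + Rv), where Rp is the resistance of each pipette and Rv that of the vessel.
2. Approximating the lumen as a tube of radius r with steady laminar flow, wall shear stress is τ = 4μQ/(πr³), where μ is viscosity.
3. Extra length and valves increase Rv. At the same ΔP and radius, Q and τ therefore fall.
4. Now assume that this fall is large enough to leave little NO release. This step is likely but unproven.

The argument fits what happens. Roughly nine in ten segments with three or four valves fail to slow, although their endothelium can make NO. Most two-valve segments respond, with frequency variably falling by about half at 4 cmH₂O. Animal batch or preparation could explain part of that gap, so it does not confirm the assumption. Still, simply mounting a long piece invites a false negative.

Cut a two-valve segment and fill it with Krebs containing 0.5% albumin. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, then superfuse with albumin-free Krebs. Apply 3/3, 4/2 and 5/1 cmH₂O at inlet/outlet for two minutes each, which keeps mean pressure constant. Require at least 75% of baseline amplitude within ten minutes back at 3/3. If nothing slows, check the endothelium with 1–10 µM acetylcholine, expecting frequency to drop by about a third.

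Finally, consider the blocker. L-NAME competes with L-arginine, so although 1 mM luminal arginine lets most long segments respond, their inhibition often survives blockade. Raising L-NAME to 1 mM weakens contractions by itself. Save arginine for work that needs length, and test NO dependence by repeating the steps in the same unsupplemented two-valve vessel after 20–30 minutes of 100 µM bath L-NAME.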